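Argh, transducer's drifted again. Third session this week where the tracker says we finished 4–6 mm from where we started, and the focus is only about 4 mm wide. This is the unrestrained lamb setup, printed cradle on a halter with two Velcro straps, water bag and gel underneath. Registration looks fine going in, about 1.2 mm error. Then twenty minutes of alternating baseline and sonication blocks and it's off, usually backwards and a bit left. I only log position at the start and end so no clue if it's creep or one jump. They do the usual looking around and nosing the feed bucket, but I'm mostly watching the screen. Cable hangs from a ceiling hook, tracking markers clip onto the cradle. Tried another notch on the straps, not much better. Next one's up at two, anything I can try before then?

My bet is cable drag, since the drift keeps going the same way. Next is the bucket shoving the halter back, then the cradle sliding on the water bag and gel. Tighter straps won't do much for any of those.

1. Spend five minutes with the tracker running and the ultrasound off. Let the lamb look around, then nose the bucket, then press gently on the cradle. Shifts on turning suggest the cable, jumps on feeding suggest the bucket, and slow creep suggests the bag.
2. Anchor the cable to a body harness or chest wrap, with a slack loop to the head that allows full movement.
3. Remove the bucket and hand-feed between blocks.
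4. Clip the wool under the cradle, wipe off stray gel and drain spare water. Add nonslip foam feet and a strap that resists backward movement, then recheck focal depth.
5. Draw around the cradle on the skin. If your head reference is on the halter, the tracker can miss the two slipping together.
6. Log continuously or at every block, film the lamb, and reseat beyond about 1.5 mm. Watch a ten-second test sonication too, since awake sheep can shake their heads at otherwise harmless intensities. If yours does, lower the intensity until it stays undisturbed.

If it still moves, run blocks of two or three minutes with someone steadying the head, and re-aim between them. Longer term, mold a thermoplastic cap. Flag this week's three sessions, since you can't tell which blocks were on target.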